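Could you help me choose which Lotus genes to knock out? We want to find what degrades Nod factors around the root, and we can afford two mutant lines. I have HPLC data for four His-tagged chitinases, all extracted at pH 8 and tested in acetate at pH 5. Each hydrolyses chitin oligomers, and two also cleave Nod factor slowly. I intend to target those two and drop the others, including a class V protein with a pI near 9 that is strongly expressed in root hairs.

Your shortlist depends on negatives that are not yet reliable. A basic chitinase handled this way may show no Nod factor cleavage despite working on chitin, so you could be discarding your best candidate.

First, repurify the rejected proteins well away from their isoelectric points, using pH 7.5 for the class V enzyme. As each eluate comes off, combine it with an equal volume of glycerol and titrate to pH 7.0 using 500 mM sodium acetate, pH 4.0. Use it fresh and undialysed, diluting strongly to 0.25 µg/mL in 25 mM potassium phosphate, pH 7.0. Allow 12 hours at 37 °C with 60 µM Nod factor, 0.5% DMSO and 10 µg/mL BSA, and include an empty-vector control. As this approach is proven for a single enzyme, check all four candidates at pH 5, 6 and 7.

Next, rank the active ones at under 25% conversion, fitting v = Vmax[S]/(Km + [S]) and taking kcat = Vmax/[E]. Batches vary widely, so use three independent purifications. Then choose your genes, and test whether the mutant roots degrade less Nod factor.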